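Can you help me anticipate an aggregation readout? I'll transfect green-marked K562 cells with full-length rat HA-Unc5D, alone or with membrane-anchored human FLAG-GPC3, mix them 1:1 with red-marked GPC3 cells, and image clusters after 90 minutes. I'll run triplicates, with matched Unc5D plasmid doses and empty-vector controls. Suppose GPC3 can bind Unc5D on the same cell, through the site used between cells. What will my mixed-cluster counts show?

Your mixed clusters depend on free Unc5D on green cells reaching GPC3 on red cells. If GPC3 on the green cell occupies that same site, the two interactions compete. The cis partner is well placed to win, because it is confined to the same membrane at high local concentration and can bind before you mix the cells.

The main alternative I would consider is that co-expression keeps Unc5D from reaching the surface, which would also reduce clustering. Matching plasmid doses doesn't guarantee matching surface levels. However, overexpressed receptor would probably have to fall substantially to mimic strong competition, and both proteins normally travel to the plasma membrane, with nothing here pointing to retention. A modest expression difference is more plausible than wholesale loss. Anti-HA and anti-FLAG staining of unpermeabilised cells, provided the tags are extracellular, would let you confirm that the receptor is present when adhesion drops.

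You might also wonder whether the added GPC3 creates new adhesion that hides the effect. The red cells have no transfected Unc5D for it to bind, so it offers no comparable route to mixed clusters. It could bind leftover Unc5D on other green cells, but cis occupancy should limit that too, and any such clusters would be visible as green-only.

I would expect plenty of mixed clusters with Unc5D alone and clearly fewer, smaller ones when the green cells also express GPC3, moving towards the empty-vector background. The reduction will probably be incomplete, since some cells will express more Unc5D than their GPC3 can occupy. With surface Unc5D retained, that is the result expected from cis binding masking the site needed between cells.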